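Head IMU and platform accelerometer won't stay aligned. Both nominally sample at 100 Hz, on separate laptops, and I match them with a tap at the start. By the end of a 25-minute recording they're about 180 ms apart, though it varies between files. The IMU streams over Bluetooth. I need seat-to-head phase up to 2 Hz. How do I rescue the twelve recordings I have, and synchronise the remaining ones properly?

Your recordings are probably recoverable by correcting the time axis. The likeliest cause is clock drift, since 180 ms in 25 minutes is 120 ppm, plausible for independent devices. The variation between files could reflect dropped Bluetooth packets or timestamps assigned on arrival. At 2 Hz, 10 ms is about 7 degrees, so aim for under 5 ms.

Check packet counters and timestamp intervals first, then cross-correlate the signals in 30-second windows and plot lag against time.

- A steady ramp means clock drift. Fit a line, rescale the IMU times using its slope, and resample onto the platform's time base.
- Persistent steps suggest lost packets. Restore the gaps before fitting the drift, interpolate only across a few samples, and exclude windows with longer gaps.
- Bunched timestamps suggest Bluetooth buffering. Rebuild time from the device clock or sample counter, then correct the drift.

Anchor the offset to the tap, because zeroing the cross-correlation lag would remove the real seat-to-head delay. The fitted slope also assumes that this delay stays constant, so prefer a sharp shared event near the end, if you have one. Check on a new recording with the IMU clamped beside the accelerometer: after correction, phase should stay near zero up to 2 Hz. Files that remain ambiguous can still give transmissibility magnitude from the power spectra.

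For the remaining sessions, I'd use a wired head sensor on the same acquisition device as the accelerometer, or send shared sync pulses to both if they have inputs. If you must keep Bluetooth, log onboard where possible and save the counters. Hold the IMU firmly against the platform and give three sharp taps before and after each run, recording continuously while you fit and remove it. That gives you offset and drift independently of the body's response. Moving to one laptop won't be enough, because each sensor still samples on its own clock.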